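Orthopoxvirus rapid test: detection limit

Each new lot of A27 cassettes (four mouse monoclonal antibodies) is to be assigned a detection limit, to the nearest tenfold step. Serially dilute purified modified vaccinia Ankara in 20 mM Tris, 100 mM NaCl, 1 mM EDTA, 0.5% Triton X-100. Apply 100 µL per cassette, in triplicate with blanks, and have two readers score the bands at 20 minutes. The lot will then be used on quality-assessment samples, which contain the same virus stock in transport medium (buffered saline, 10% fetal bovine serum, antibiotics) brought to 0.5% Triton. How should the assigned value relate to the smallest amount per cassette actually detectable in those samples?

The assigned value should carry over, since both preparations contain the same virus stock and the same Triton concentration to expose A27. Serum could undo this if it slowed flow or hindered antibody binding enough to cost a tenfold step. However, 10% fetal bovine serum contributes only roughly 4 mg/mL protein, much of it albumin, comparable to the blocking protein in many running buffers. It barely changes viscosity, contains little immunoglobulin and should have no antibodies against A27. At most, a borderline band might read differently. Expect the smallest detectable amount per cassette in the quality-assessment samples to match the assigned value, to the nearest tenfold step.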